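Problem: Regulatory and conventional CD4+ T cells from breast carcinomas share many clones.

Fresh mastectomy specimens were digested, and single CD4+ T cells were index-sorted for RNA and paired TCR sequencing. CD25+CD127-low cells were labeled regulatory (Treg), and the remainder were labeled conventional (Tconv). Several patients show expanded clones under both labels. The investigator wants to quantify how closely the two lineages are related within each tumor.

Likely cause: The remainder includes CD25+CD127+ cells. Although mostly conventional in blood, these cells can resemble activated Tregs in breast tumors and account for much of the sharing with Tregs. Sharing between two Treg-like populations then gets scored as sharing between lineages.

Remedy:

1. Use the index data to separate CD25-negative cells with any CD127 level, CD25+CD127-low cells and CD25+CD127+ cells. Provisionally treat the last group as Treg-like. Keep it, because deleting it hides a possible intermediate.
2. Compare all three within each tumor. In double-positive cells, expect FOXP3, IL2RA, CTLA4, TIGIT and ENTPD1, the tumor Treg genes CCR8, LAYN, MAGEH1 and IL1R2, and the activation genes TNFRSF4, TNFRSF9 and TNFRSF18. These should distinguish them from Tconv, though not necessarily from Tregs. IL7R should be detectable but below Tconv levels. High CD40LG, TCF7 and ANXA1 without the Treg program favors conventional identity.
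3. Inspect the CD25+CD127-low gate. Flag cells with little FOXP3 and high CXCL13, PDCD1 and IFNG as uncertain.
4. Calculate all three pairwise Morisita–Horn similarities per patient as 2Σ(pq)/(Σp² + Σq²), where p and q are a clone's frequencies in the two populations.
5. List clones common to all three populations. Sum the within-Treg frequencies of clones shared with Tconv, and separately of those shared with double-positive cells.
6. Compare sharing with measured sort impurity. Contamination of 1–3% can explain clones dominant in one gate and rare in another.
7. Pool populations only as a sensitivity analysis. If overlap appears only when double-positive cells join Tconv, report that dependence.

Limits: The evidence for this pattern is thin, and the expression data come largely from chemotherapy-treated tumors, so confirm it with step 2. Expression does not prove suppression, and neither shared clones nor pseudotime establishes a direction of conversion.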